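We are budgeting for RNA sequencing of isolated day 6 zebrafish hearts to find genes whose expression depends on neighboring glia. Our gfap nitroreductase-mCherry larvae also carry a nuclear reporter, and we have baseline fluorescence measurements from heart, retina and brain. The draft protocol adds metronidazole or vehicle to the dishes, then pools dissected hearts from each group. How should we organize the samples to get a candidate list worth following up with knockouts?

Change the delivery before collecting anything, and inject metronidazole into the caudal vein. Drug in the dish will also ablate central glia, so your list would mix local responses with the consequences of nervous system damage. Extra replicates cannot separate them.

Injection can deplete cardiac cells while leaving retinal signal detectably unchanged. Although the dose is diluted about a hundredfold over the whole body, the heart receives it before dispersal. Drug may still reach nervous tissue, but at a level too low to ablate. This explanation is plausible rather than measured.

1. Pilot the dose, comparing single and daily injections during days 3 to 5 with matched vehicle injections. Cardiac glia emerge around day 4. Keep the lowest exposure that depletes them.

2. On day 6, count nuclei and measure mCherry in heart and retina. Subtract background, then calculate each organ's loss as 1 − treated mean / vehicle mean. Reduce the dose if both decline.

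3. Use about eight larvae per group initially. To establish sparing, plan on 16 × (standard deviation / smallest important difference)². A standard deviation equal to that difference means sixteen per group. Require the retinal confidence interval to exclude unacceptable loss.

4. Examine brain, spinal cord and gut directly. The evidence for sparing is slim, comes from one line, and allows partial loss.

5. Collect independent pools of hearts from several clutches, splitting each clutch between drug and vehicle injections. Include both treatments in siblings without nitroreductase to identify responses to the drug itself, and account for clutch in the analysis.

6. Laser-ablate cardiac glia in separate larvae, alongside sham controls, and compare heart rate, axon counts and your leading transcripts. Prioritize genes that respond similarly to both kinds of ablation, since drug toxicity or brain injury is unlikely to explain them.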